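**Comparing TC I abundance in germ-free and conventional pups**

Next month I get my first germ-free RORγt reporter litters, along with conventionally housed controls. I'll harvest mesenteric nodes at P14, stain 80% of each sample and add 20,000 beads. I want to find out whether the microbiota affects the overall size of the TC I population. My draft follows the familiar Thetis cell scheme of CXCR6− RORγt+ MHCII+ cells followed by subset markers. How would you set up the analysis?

**Best answer**

What stands out is that RORγt sits upstream of TC I in your draft, although they are the Thetis cells that express it least. In ordinary P14 mesenteric nodes, that sacrifices something like half of them. Worse, if microbes influence RORγt expression, cells could cross your threshold and mimic a change in population size. Scaling up by two would preserve that error.

I would let NCAM1 identify them instead:

1. Start from viable, single CD45+ cells.
2. Gate out TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 and Ly6C positives, and anything with high Siglec-F.
3. Stay on the CXCR6− side to avoid lymphoid tissue inducer cells.
4. Take all the MHCII-high cells, including those with no reporter signal. Back-gating your reporter-positive TC I shows how high is high enough.
5. Take the NCAM1+ cells, judged against a fluorescence-minus-one stain. Conventional dendritic cells stay behind, and all that you have selected counts as TC I.

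With your amounts, the total is TC I events × (20,000 ÷ beads acquired) ÷ 0.8.

Bring a reporter-free pup to fix the reporter cutoff, then inspect that channel inside the finished gate. Your conventional animals should come out at half positive or a bit above. Close to 100% usually means the old gate is still applied somewhere. Present totals and both reporter fractions mouse by mouse.

Don't spend months breeding a RORγt-Cre fate mapper, as most reporter-negative TC I escape that label too. Low protein makes anti-RORγt a poor bet, and you can't lean on PRDM16 (little or none), CD11c (variable) or AIRE alone (also in TC III).

The evidence covers only one reporter at one age and site, so check your germ-free reporter-negative cells. AIRE expression is reassuring, and sequencing sorted cells is better. Do likewise if you change age or tissue, or study inflammation. Your draft remains fine for TC II–IV, or for a literature comparison explicitly called RORγt+ TC I.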